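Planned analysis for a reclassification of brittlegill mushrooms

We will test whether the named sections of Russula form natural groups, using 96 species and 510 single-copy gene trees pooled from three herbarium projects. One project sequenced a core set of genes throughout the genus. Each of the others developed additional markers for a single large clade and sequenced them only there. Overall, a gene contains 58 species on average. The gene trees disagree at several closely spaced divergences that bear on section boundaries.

Most analysts would start with hybrid weighted ASTRAL, since about 40% missing lies within the 20–60% range where it surpasses ASTRAL-III. That guidance assumes random gaps. Many of our markers stop at clade boundaries, a pattern that degrades both programs, so support-weighted ASTRID will provide our main estimate.

We will first confirm each gene's missing fraction and its distribution among clades. Retaining weak branches, we will calculate aBayes supports and replace each value s with (3s − 1)/2. The program will sum supports along the path joining each species pair, with terminal branches counting as one. It will then average over genes containing both species, impute unobserved pairs and build a balanced minimum evolution tree. Sections contradicted by either ASTRAL program will be flagged.

Evidence for this choice stops just short of half missing. If we exceed that, we will compare methods on simulated genes carrying our gaps. If added specimens instead produce scattered absences of 80% or more, where weighted ASTRAL's advantage can reverse, we will run Asteroid and unweighted ASTER beside ASTRAL-III, which is itself unreliable at extreme sparsity.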